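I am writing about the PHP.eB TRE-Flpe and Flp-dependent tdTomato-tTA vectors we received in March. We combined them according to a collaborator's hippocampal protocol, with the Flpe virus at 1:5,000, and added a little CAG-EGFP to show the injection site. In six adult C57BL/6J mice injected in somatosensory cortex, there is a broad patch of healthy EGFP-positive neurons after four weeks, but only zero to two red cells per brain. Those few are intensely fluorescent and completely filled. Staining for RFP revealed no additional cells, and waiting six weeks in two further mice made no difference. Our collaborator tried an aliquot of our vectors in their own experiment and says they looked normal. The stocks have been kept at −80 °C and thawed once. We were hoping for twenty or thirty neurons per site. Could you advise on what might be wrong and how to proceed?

The most likely explanation is that 1:5,000 is too dilute for cortex. With these vectors, hippocampal CA1 needs a driver:reporter ratio of about 1:10,000 to 1:1,000, whereas cortex needs nearer 1:300. Labelling starts from rare leaky Flpe expression, which depends on viral genomes per cell, promoter activity and TRE leakiness, all of which vary with cell type. The few bright, completely filled cells show that the tTA feedback loop works once triggered, and the EGFP indicates good delivery.

Calculate your ratio as (Flpe titre × Flpe volume ÷ dilution factor) ÷ (reporter titre × reporter volume). As the best ratio varies with the stocks, I would test 1:1,000, 1:300 and 1:100, keeping the reporter concentration, volume and coordinates unchanged. With equal titres, 3 µl of reporter, 1 µl of hundredfold-diluted Flpe virus and 1 µl of diluted CAG-EGFP give 1:300. Use two or three sites per dilution, one per hemisphere, with a fresh pipette for each mix. Count at three to four weeks, then refine in twofold steps. Density peaks at the injection centre, so look for separable arbors slightly away from it.

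The next possibility is loss of virus during dilution, since very dilute AAV sticks to plastic. Prepare dilutions on the day in low-binding tubes, using PBS with 0.001% Pluronic F-68 and pipetting at least 2 µl at each dilution step. Also compare final vg/ml with your collaborator, and ask whether their 1:5,000 describes the final mixture or an intermediate. The same ratio can mean quite different doses. If a carefully prepared 1:5,000 site gives many more cells than before, handling was the problem.

Less likely, too little reporter is reaching the cells. Keep it at around 60% of the final mix and roughly 10^12 vg/ml or above, and avoid diluting the whole mixture, because activation falls steeply with fewer genomes per cell. Include one site with Flpe at 1:10 as a positive control. Dense red labelling there confirms that you only need to titrate. If it stays sparse, check the reporter dose and make sure the animals are not receiving doxycycline, which suppresses the system.

If the count remains hard to control, use diluted hSyn-FlpO with the same reporter, titrating afresh, as this removes the dependence on TRE leak. Your collaborator's result gives no reason to replace the stocks, and longer waits or further staining are unlikely to help.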